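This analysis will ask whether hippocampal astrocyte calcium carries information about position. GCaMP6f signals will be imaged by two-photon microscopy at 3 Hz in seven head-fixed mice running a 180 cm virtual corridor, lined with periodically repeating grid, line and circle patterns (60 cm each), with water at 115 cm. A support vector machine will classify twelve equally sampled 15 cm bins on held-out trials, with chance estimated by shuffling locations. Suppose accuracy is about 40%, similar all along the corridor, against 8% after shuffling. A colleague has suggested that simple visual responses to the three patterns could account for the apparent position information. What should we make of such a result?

Accuracy of 40% against 8% indicates that astrocyte calcium carries position information. Responses to the patterns alone could also beat that shuffle, but each repeating pattern spans four bins. A decoder that identified the pattern perfectly would still have to guess among those four, reaching only 25%. Our result would be well above that ceiling, and similar accuracy along the corridor means the excess is not confined to pattern boundaries or the reward site. We will show the 25% benchmark beside each mouse's accuracy. The position reading holds: the signals distinguish locations within a pattern, which simple responses to pattern identity cannot explain.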